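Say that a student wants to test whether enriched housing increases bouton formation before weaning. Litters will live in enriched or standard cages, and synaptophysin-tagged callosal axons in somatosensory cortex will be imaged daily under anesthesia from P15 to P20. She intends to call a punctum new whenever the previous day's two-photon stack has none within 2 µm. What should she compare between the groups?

Start with what produces a new position. Suppose that, within a volume, F puncta form, E are eliminated and M relocate to unmatched positions over 2 µm away. In this simple case:

Scored gains = F + M

Scored losses = E + M

Some young callosal puncta, large ones included, move within minutes, so extra gains with enrichment could reflect either F or M. Nobody has established how large M is over a day. Subtraction, however, cancels it:

Gains − losses = F − E = change in count

Net change therefore needs no matching. Count a fixed volume with fixed settings, omitting sessions with bone regrowth or shifted mean punctum intensity. Average D = count/volume over P15–17 and P18–20, and calculate 100 × (D₂ − D₁)/D₁ per field.

Recovering F itself requires negligible false gains, including those from splitting. In both groups, at P15 and P20, record stacks every 30 seconds for 30 minutes and compare first-to-last matching with the 3D tracks. If false turnover is negligible, and remains so over several hours, she can compare daily gains. Otherwise, she should report whether enrichment alters net density change.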